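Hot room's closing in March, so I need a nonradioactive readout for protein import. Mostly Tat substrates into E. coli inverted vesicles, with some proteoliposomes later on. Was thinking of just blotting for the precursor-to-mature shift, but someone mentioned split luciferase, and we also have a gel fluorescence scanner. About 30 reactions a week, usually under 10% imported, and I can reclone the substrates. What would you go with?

I'd use protease protection with a fluorescently labelled substrate, read on your gel scanner. Thirty reactions is only a few gels a week, and the assay carries over to proteoliposomes. The size shift alone is weaker evidence, because a faint mature band sits beside a huge precursor band, stray proteolysis can mimic processing, and proteoliposomes will normally lack signal peptidase.

- Put a single exposed cysteine near the C terminus of the mature domain, label with a bright maleimide dye suited to your scanner, and remove free dye. SufI is a good starting substrate, with any competing cysteines replaced.
- Start with 50 to 200 nM precursor and vesicles from a TatABC overproducer. Energise with about 4 mM NADH, or ATP with a regenerating system, for 20 to 30 minutes at 37 °C.
- Digest with about 0.5 mg/mL proteinase K for 30 to 40 minutes on ice, stop with PMSF, and transfer straight into hot sample buffer.
- Scan unstained gels with 1, 2, 5 and 10% input standards.
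- Include uncoupler, twin-lysine or tat deletion, and Triton plus protease controls. The last matters most, since folded Tat cargo can resist digestion, GFP especially. If a band survives, digest at room temperature or change cargo.

Split luciferase is better if you need kinetics or many more samples. You tag the substrate with HiBiT, trap LgBiT inside the vesicles, and suppress external signal with an inactive competitor peptide. It is very sensitive, but needs specially loaded vesicles, and leakage matters at your import levels. If labelling impairs transport, keep the protease step and blot for a C-terminal epitope tag with a fluorescent secondary.

Before March, run the new assay beside the radioactive one on the same vesicle batch, and freeze aliquots of that batch as your reference.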